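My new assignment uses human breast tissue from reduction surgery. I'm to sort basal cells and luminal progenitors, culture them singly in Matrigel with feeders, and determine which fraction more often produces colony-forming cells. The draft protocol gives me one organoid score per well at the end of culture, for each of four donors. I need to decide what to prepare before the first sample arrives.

An organoid score only helps me if it tracks colony-forming cells in both fractions. In week-old adult mouse mammary cultures it doesn't. About half the positive CD61+ luminal wells look empty, against few basal wells, which makes similar frequencies appear different. That hasn't been established for human cells, so I need to check, and I can't simply double my luminal counts. More donors wouldn't expose such a bias either.

I'll use part of the first sample as a pilot. For both fractions, I'll record each well's appearance, dissociate every well separately, including those where I see nothing, and replate into a colony assay suited to human breast cells. The mouse harvest and culture recipe is known to work for mouse cells, so I shouldn't assume it transfers.

Then I'll match colonies to scores, well by well, noting single colonies that could come from undivided founders. Output per positive clone gets its own dilution-corrected distribution.

If both fractions show close agreement, I'll score the remaining donors by eye. If the misses change the comparison, I'll replate throughout and report positive wells over assayed wells.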